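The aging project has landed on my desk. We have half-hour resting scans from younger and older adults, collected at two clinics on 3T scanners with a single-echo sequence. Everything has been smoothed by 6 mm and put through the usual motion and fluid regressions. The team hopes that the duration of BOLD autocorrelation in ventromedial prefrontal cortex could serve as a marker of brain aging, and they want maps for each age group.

My first instinct is that weak signal above the sinuses can only make durations too short. But that assumes white noise, much of which smoothing has removed. What remains may be slow, even after motion regression, so the worst voxels could look the most persistent. If signal quality varies with age, that could pass for our marker.

I need temporal signal-to-noise ratio (tSNR) maps first, dividing the mean before denoising by the temporal standard deviation. Next I'll fit a·exp(−bt) + c to about 100 seconds of autocorrelation and take ln[a/(0.1 − c)]/b as the duration, flagging c ≥ 0.1.

The effect isn't consistent across labs, and I can't assume it holds at rest, so I'll plot duration against tSNR and retry with other smoothing and filtering. Then comes the essential part. I'll regress out tSNR within each clinic and see whether the residual maps, and their age differences, correlate between clinics. Visual cortex will be my reference with good signal. Even if the maps agree, I'll only call them reproducible, because anatomy can reproduce an artifact.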